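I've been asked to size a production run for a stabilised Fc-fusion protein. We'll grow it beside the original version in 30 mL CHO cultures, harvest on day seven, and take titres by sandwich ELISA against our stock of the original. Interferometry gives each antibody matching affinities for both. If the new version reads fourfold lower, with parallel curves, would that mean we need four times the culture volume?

That inference borrows one molecule's signal per nanogram and applies it to another. Detection always demands something particular of a target, and a form that meets the demand poorly seems rare. Chemists who follow excited molecules by ionising them can overlook an intermediate that really accumulates, possibly because their pulse is too low in energy for that state.

What does my assay demand? The detection site must be available while the capture antibody holds the protein. Testing the antibodies separately never asks that. If the stabilised version does this badly, its titre will read low and I'll order litres of medium for nothing.

Such fourfold errors do occur with matching affinities, possibly because capture shifts the structure of another domain. There's too little evidence to say whether ours will err, or which way. Parallel curves can't tell me, since multiplying every concentration by a constant preserves them.

So that result alone wouldn't justify the volume. I'll purify both versions from the pilot cultures, establish their concentrations by A280, and run them together in spent medium from untransfected cells. I'll calculate r as apparent over known concentration, and divide the pilot reading by r only if it holds across dilutions. The run will be sized from the stabilised protein's titre against its own standard.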